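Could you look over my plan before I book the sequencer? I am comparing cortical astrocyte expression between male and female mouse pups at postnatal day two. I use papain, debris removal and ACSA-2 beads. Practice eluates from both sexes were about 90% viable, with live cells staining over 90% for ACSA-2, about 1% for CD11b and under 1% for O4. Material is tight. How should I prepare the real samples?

Most people would select directly with ACSA-2 beads and sequence the eluate, and that is the right choice for you.

Direct selection runs into trouble in mice around four weeks old, where O4-positive oligodendroglia can account for a third of the recovered cells. Those preparations need an anti-O4 depletion beforehand. Your eluates contain under 1% of these cells in both sexes, so an extra column would cost time and material while removing almost nothing.

Carry on as you practised, using cold PBS with 0.5% BSA. After clearing debris and red cells, block Fc receptors for 10 minutes. Label up to ten million cells with 10 µL ACSA-2 beads in 100 µL total for 15 minutes at 2–8°C, subject to your datasheet. Wash, load an MS column, rinse three times with 500 µL and elute away from the magnet in 1 mL. Repeat on a new column.

Save a little for your usual stain, then pellet and lyse the remainder. Process males and females together, and use a low-input library if RNA is scarce.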